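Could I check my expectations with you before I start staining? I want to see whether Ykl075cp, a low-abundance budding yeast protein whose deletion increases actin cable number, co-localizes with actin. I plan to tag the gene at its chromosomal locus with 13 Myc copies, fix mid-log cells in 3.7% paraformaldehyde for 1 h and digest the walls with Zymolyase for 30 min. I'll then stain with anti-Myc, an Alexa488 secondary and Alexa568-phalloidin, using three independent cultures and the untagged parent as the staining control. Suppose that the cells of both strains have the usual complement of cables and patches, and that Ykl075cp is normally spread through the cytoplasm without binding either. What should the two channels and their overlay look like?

One thing to consider is whether 13 Myc copies could inactivate the protein, leaving you imaging a nonfunctional version. However, losing Ykl075cp increases cable number, so a seriously impaired fusion should give extra cables. Your tagged cells have the usual complement, which argues against that, and a soluble protein is unlikely to be redirected to actin by Myc.

Low abundance matters more for appearance, since a little protein spread through the cytoplasm gives a dim signal. The repeated epitope and secondary antibody should help enough, and the untagged parent, imaged at identical settings, will show how much is background. Formaldehyde preserves phalloidin binding, provided you permeabilize with mild detergent rather than methanol.

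I would expect faint, diffuse or finely grainy green throughout the cytoplasm of tagged mothers and buds, weaker over vacuoles, with only background in the parent. The red channel should look alike in both strains, with bright cortical patches concentrated in growing buds and at the necks of dividing cells, and fainter cables running along the mother–bud axis. The overlay should show red structures against a green haze. Some yellow will appear where the signals share the same optical volume, but the green should neither trace cables nor peak at patches.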